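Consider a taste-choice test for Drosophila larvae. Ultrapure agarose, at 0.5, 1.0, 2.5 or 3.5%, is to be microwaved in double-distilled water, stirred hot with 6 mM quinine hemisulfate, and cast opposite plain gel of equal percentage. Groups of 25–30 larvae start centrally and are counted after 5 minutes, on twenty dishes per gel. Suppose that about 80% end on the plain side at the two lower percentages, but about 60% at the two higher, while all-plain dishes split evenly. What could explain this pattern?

My first thought is that this assay was built around fairly soft gels, and quietly relies on larvae sampling what is dissolved in them. At 0.5–1% agarose, larvae can break the surface with their mouth hooks and dig in, wetting their taste organs with quinine solution. At 2.5–3.5% they mostly crawl over a firm surface that yields less liquid, so the same concentration need not be the same stimulus. The even split on plain dishes excludes a side bias, but says nothing about this.

Could the quinine instead be patchy in the stiff gels? At 6 mM it is near or somewhat above its room-temperature solubility, so some crystallisation is possible. However, it dissolves readily when stirred hot, and even the stiffest gel is 96.5% water, so the solubility limit is much the same throughout. Crystals would also leave saturated, strongly bitter liquid around them. Cutting the preference index from 0.6 to 0.2 would need large, nearly tasteless areas, which I find unlikely.

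I also wonder about binding, since crude agar has anionic groups that could hold protonated quinine. Ultrapure agarose has few, roughly a few tenths of a millimolar at 3.5%, which is far too little against 6 mM.

I therefore read this as a real effect of the substrate on behaviour. Most likely, firm gels limit digging and contact with quinine, weakening avoidance, with altered crawling perhaps contributing. I would score burrowing and midline crossings to separate those, and hold agarose percentage constant in other taste comparisons.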